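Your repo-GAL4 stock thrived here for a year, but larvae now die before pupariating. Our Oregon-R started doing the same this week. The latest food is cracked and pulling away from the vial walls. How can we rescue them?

The food has most likely dried out, which fits both the cracking and Oregon-R failing too. Tip the adults from both stocks onto a fresh, moist batch today, borrowed if necessary, with a dab of wet yeast paste. Set up two or three vials of each.

To save the larvae, cover the old food with 20% sucrose, loosen the surface and collect them as they float. Rinse them in water and brush them onto fresh food. If you have none yet, add water a few drops at a time until the old food stays soft, without leaving puddles.

Keep the vials at 25°C and about 60 to 70% humidity, away from the fan. Then look at unused vials from that batch. If they're cracked too, suspect long or uncovered storage, or too little water in the cook. If only incubated vials crack, add a tray of water to the incubator. Store new food bagged at 4°C and use it within two to three weeks.

You should see pupae five or six days after egg laying. If larvae thrive on borrowed food but die on your own moist food, check the recipe, especially the preservative amounts. If they die on both, check the incubator temperature and look for mites or bacterial slime. Keep the old vials until the new cultures are established.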